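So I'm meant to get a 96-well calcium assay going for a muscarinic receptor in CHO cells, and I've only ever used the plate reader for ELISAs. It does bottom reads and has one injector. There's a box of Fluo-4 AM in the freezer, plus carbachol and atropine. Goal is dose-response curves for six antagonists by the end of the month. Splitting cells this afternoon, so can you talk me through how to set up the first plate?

Make the first plate a carbachol dose-response with atropine controls. Check your subtype today: M1, M3 and M5 give calcium signals directly, while M2 and M4 usually need a coupling protein such as Gqi5.

1. This afternoon, seed 40,000 cells per well in 100 µL in a black, clear-bottom, tissue culture plate, aiming for confluence tomorrow. Include parental CHO cells if available.

2. Tomorrow, make HBSS containing calcium, magnesium, 20 mM HEPES and fresh 2.5 mM probenecid, at pH 7.4. CHO cells pump the dye out without probenecid.

3. Dissolve Fluo-4 AM to 1 mM in dry DMSO, mix with an equal volume of 20% Pluronic F-127, and dilute to 2 µM in buffer. Replace the medium with 100 µL and incubate for 45 minutes at 37°C in the dark.

4. Wash gently twice, leave 80 µL, and rest for 20 minutes at room temperature, with 1 µM atropine in a few wells.

5. Select bottom reading, about 485 nm excitation and 525 nm emission, with fixed gain and baseline near 15% of full scale. Read one well at a time, every 0.5 seconds, for 10 seconds before and 50 seconds after injecting 20 µL of 5x carbachol. Reading the whole plate per cycle misses the peak.

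6. Test buffer alone and eight final concentrations from 10 pM to 100 µM in triplicate. With one injector, work from low to high, repriming each time.

7. Plot peak increase divided by baseline, and fit a four-parameter curve to estimate the EC80.

Expect a rise within seconds that atropine largely abolishes. If buffer alone gives a response, slow the injector. If nothing responds, try 10 µM ATP, which checks loading through endogenous receptors.

For the antagonists, preincubate ten half-log dilutions for 30 minutes, with matched DMSO below 0.5%, then inject EC80 carbachol throughout. Stagger loading, since a full plate takes over 90 minutes, and repeat on three days. If washing lifts cells, switch to a no-wash kit.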